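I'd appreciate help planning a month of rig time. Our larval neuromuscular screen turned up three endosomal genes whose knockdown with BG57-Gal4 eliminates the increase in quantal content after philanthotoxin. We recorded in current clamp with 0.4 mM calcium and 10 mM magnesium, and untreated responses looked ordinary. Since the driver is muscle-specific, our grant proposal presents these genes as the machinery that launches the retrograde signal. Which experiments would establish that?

Spend most of the month finding out whether the block survives at physiological calcium. A muscle knockdown with ordinary baseline responses can show no potentiation in your saline and still compensate at 1.5 mM. The signal may have been launched perfectly well, and further recordings at 0.4 mM would not reveal that.

Start with four groups per gene at 1.5 mM: control and knockdown, each treated and untreated. Stay at 10 mM magnesium. Move to two-electrode voltage clamp, because potentials this large add nonlinearly and can make a deficient synapse look adequate.

For every muscle, divide the mean evoked amplitude by the mean miniature amplitude to obtain quantal content. Judge treated muscles against untreated ones of the same genotype at the same calcium. If toxin cuts miniatures by half, complete compensation is a twofold rise. Compare the untreated genotypes as well, since higher calcium may expose weak baseline release.

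For any gene that recovers, add 0.5, 0.7 and 1.0 mM to find what may be a sharp transition.

Then set induction and recording conditions independently. Incubate in toxin at 0.3 mM, exchange to 1.5 mM and record right away. Speed matters because induction needs only seconds to minutes. Full compensation would argue that it had already occurred. Begin building GluRIIA stocks now, too. Those animals induce potentiation during life, so compensation seen only in high recording calcium also implicates expression.

Treat the three genes separately. Recovery is documented for only one pathway, by an unknown mechanism, and other mutants stay blocked. Where controls compensate and a knockdown never does, claim a requirement across the tested range, with the stage unresolved. Where recovery and the exchange agree, claim that knockdown makes expression sensitive to calcium. That is still worth pursuing, since normal synapses compensate throughout. If the proposal is due first, specify 0.4 mM and list induction and physiological calcium as untested.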